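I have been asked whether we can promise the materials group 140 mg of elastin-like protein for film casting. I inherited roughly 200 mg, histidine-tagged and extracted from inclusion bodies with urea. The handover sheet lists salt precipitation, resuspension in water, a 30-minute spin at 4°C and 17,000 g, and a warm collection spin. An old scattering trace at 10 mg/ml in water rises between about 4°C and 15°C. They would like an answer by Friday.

My answer depends mainly on the length of that cold spin. Aggregation is only beginning at 4°C, so I needn't write off the batch. I can't count on all of it either, because even a clear solution may hold early aggregates, and longer spins remove more.

Supernatant mass is input × (1 − loss). Allowing about a third for half an hour leaves around 130 mg, which misses the request. Allowing a fifth for a brief spin leaves 160 mg, before other losses. These allowances rest on gel estimates for one construct, so I need my own measurements before promising anything.

1. I will repeat the light scattering at my working concentration, in 2°C steps from 0°C, to locate the start and end of aggregation. I will treat sizes only as trends.
2. I must remove the urea, since 4 M can suppress the transition even at 50°C. I will precipitate with the lowest effective ammonium sulfate concentration, trying 0.4 M.
3. I will resuspend in about 7.5 ml of cold water per gram of pellet.
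4. I will spin aliquots cold for 2, 5, 10, 20 and 30 minutes, checking their temperatures afterward. From gel densitometry, corrected for dilution and volume, I will calculate loss as pellet product divided by product in both fractions.
5. I will use the shortest spin that clears contaminants, starting with 2 minutes, and update my forecast.
6. I will hold the supernatant at room temperature for 30 minutes, then spin for 20 minutes at 25°C.
7. I will redissolve that pellet and check its amount, gel purity and A260/A280.

If the films tolerate much cruder material with more nucleic acid, salt precipitation alone should supply more. Nickel chromatography in urea should give comparable purity, but I wouldn't expect it to improve the yield.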